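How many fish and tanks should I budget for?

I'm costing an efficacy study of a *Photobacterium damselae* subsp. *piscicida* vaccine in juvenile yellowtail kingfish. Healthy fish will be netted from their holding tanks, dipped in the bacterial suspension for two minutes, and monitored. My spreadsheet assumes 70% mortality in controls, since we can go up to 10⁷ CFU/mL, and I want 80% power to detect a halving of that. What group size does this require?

A quick power calculation would give you about 30–40 fish per group and probably leave you badly underpowered, because your dip is unlikely to deliver 70% mortality. This bacterium appears to enter undamaged kingfish poorly. Losses tend to stay low and inconsistent right up to your highest concentration. They become dose-dependent when the fish have a small entry wound, so budget for the following procedure.

1. Get wounding written into your ethical approval, and let implanted tags heal for two to three weeks.
2. Run a pilot on unvaccinated cohort mates about three weeks early. Allow roughly 20 wounded fish, split between two tanks, at each of 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, plus intact comparators. The approach has little evidence behind it and is unproven for measuring vaccine protection, so check that both replicates show a dose response.
3. Take the concentration that gives 60–80% mortality, probably 10⁶–10⁷ CFU/mL. Put that observed mortality into your power calculation, with a margin for pilot uncertainty and tank variation.
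4. At challenge, have a blinded operator make one 1–2 mm scalpel cut on the tail of every anesthetized fish. Follow promptly with two minutes in the aerated seawater bath, and plate a sample to verify the count.
5. Stock each replicate tank equally with marked vaccinates and controls, at around 22°C, and note accidental injuries. Spread to unhurt tankmates is uncommon, and mixing stops a bad tank from looking like a treatment effect.
6. Add cut fish dipped in sterile seawater, some in the shared tanks and some on their own water. Infection confined to the former points to transmission, while similar losses in both suggest handling.
7. Euthanize moribund fish, and test their kidneys and those of survivors by culture and PCR. Report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

Be aware that cutting can hide protection operating at the skin. If your committee rejects it, intraperitoneal injection also gives a dose response, though it needs its own pilot.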